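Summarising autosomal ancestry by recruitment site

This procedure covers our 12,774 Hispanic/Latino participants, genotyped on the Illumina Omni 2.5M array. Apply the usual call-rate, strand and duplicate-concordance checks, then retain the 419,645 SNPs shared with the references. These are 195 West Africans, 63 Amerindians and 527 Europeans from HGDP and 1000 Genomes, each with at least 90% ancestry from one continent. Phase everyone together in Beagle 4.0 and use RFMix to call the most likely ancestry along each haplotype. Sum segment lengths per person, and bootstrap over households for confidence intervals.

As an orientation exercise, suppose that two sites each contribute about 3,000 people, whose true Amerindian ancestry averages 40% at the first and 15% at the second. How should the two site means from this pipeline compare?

The Amerindian panel is the smallest, at 63 people, so some Amerindian segments could be assigned to another continent. However, 126 haplotypes capture the common variation reasonably well, the three ancestries are strongly differentiated, and recent admixture leaves long tracts that typically span hundreds of these SNPs or more. Errors should mostly affect short segments and boundaries, shifting the means by roughly a point or two. Even losing a tenth of all Amerindian ancestry at both sites would give 36% and 13.5%. Expect means close to 40% and 15%, a gap of about 25 points, with bootstrap intervals of roughly a point or less on either side of each mean.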